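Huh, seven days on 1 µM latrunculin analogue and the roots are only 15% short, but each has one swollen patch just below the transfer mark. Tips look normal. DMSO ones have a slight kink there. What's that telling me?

The drug probably worked briefly, then wore off. The swelling marks cells that were expanding when actin was disrupted, and the normal tips show recovery, so day seven length understates the effect. The DMSO kink is just from transfer.

- Most likely the analogue decayed in the plate. If so, new seedlings on the old plates won't swell. Use fresh plates daily, adding drug to agar at about 50°C and limiting light.
- Alternatively, the roots adapted. If so, recovered seedlings moved to fresh drug won't swell again, and you'll need a short assay or a higher dose.

Run both transfers together and look the next day. For the repeat, mark tips daily and compare growth over the first 24 to 48 hours, handling the DMSO controls identically.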